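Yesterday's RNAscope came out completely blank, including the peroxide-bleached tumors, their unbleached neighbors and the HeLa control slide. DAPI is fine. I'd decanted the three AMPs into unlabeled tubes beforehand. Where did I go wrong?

You most likely swapped the AMPs. Each builds on the previous one, so the wrong order gives no signal. Bleaching cannot explain blank unbleached and HeLa slides, and DAPI stains regardless.

Rerun just a HeLa slide with the positive control probe, dispensing AMP 1, 2 and 3 straight from their bottles (30, 30 and 15 minutes at 40 °C for Multiplex v2). If it is still blank, check these:

- The HRP reagent must match the probe channel, followed by dye and only then blocker.
- The dye should be freshly diluted in TSA buffer, with no azide in the washes.
- The oven should hold 40 °C, with the slides staying wet.

Discard the unlabeled tubes. Once the control works, repeat on fresh sections, keeping an unbleached comparison to check for signal loss. Do any alkaline peroxide photobleach between AMP 3 and the first HRP reagent, because bleaching before hybridization impairs staining, probably by damaging RNA.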